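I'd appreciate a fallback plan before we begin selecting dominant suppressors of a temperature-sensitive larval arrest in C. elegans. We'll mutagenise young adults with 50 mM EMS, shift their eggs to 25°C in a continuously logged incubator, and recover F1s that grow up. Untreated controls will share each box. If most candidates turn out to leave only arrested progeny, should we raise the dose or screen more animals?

A cool spot in the incubator is the natural suspect, but the log and neighbouring controls would expose that. I would look at timing, because your mutagen acts on cells that are about to become the animals under selection. Turning damage into a stable mutation takes replication, sometimes several rounds of it. If those rounds are an embryo's first cleavages, some lineages acquire the mutation and others escape it.

Your selection asks only that the tissues needed for larval growth be rescued, whereas a strain needs a mutant germline. Candidates that leave only arrested young would probably be mosaics meeting the first requirement alone. You could easily write off a sound selection as leaky, and neither more EMS nor more adults would correct the timing.

Try younger parents instead, and ideally do so from the outset. For dominants picked in the F1, EMS should go on at about L2, with L1 to L3 acceptable. Bleach, leave the eggs overnight without food, and feed the hatchlings at your permissive temperature. Use a spare plate to see when they stop moving and pumping for the first molt, and treat once they are active again. Going as early as L1 costs roughly a third of the brood, though clusters of identical mutants usually stay small even then.

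Set up many separate plates of parents, collect eggs across the whole laying period, and retest each candidate's progeny at 25°C, keeping one line per original plate. Work out what share of the fertile candidates transmit, and if it is still low, bring the treatment forward again.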